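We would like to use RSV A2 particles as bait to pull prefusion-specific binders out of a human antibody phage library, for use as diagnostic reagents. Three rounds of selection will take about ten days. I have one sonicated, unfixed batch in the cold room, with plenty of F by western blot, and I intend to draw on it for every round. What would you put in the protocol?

Replace the bait first, or you will probably select binders to refolded F. Sonicated particles can carry little prefusion protein, and unfixed ones have almost none after three days at 4 °C. Your blot cannot show this.

Qualify new bait by sandwich ELISA, using a capture antibody compatible with AM22 and motavizumab. Convert each detector's titration to a concentration by multiplying the stabilized prefusion standard's concentration by the bait's dilution factor at equal, linear-range absorbance. Then divide AM22 by motavizumab.

Collect when that ratio is best, trying about 60 hours first, by cold scraping and clarification without sonication. Either obtain same-day bait for each round or fix one batch straight away. For fixation, compare untreated material with a formaldehyde series spanning 0.01–0.3%, for 12–24 hours at room temperature. Expect decay at the bottom and lost binding at the top. This range is only lightly tested, so take the middle of your own window.

Dialyze into 550 mM sodium chloride, freeze aliquots at −80 °C, confirm inactivation independently, and remeasure before each round.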